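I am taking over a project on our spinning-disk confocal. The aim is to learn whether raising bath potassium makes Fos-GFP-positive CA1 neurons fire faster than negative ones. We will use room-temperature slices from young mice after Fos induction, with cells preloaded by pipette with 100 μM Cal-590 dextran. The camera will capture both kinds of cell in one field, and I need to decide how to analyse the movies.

I should calibrate each group against electrically counted spikes on this confocal, in the same high-potassium bath. Positive cells in this preparation give smaller ΔF/F peaks for equal spiking, so sharing a field does not protect me from undercounting them.

I will evoke known trains in both groups across several mice and calculate g, the positive-to-negative ratio of integrated signal per spike. Dividing the movies' corresponding ratio of integrated ΔF/F per second by g is a provisional fix that assumes roughly linear responses and unchanged g. Without spike recordings, I will report fluorescence alone.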